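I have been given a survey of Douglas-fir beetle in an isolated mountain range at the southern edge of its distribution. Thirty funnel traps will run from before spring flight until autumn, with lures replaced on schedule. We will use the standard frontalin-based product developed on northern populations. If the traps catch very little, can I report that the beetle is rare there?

Missing the flight is the familiar risk, but trapping from spring to autumn covers it.

My difficulty is that silence would be read as scarcity, when the invitation was written for a different population. Separated populations can diverge in their chemical communication. If these southern beetles have done so, the northern lure would undercount them, and I could declare a threatened forest safe.

This is only a suspicion, prompted by a relative. New Brunswick spruce beetles seem to be caught four to eleven times as well with MCOL, seudenol and spruce terpenes as with their established frontalin lure, probably because the former resembles their own emissions.

Before reporting rarity, I will find attacked trees, analyse what the resident beetles release, and build blends accordingly. I will test them with and without frontalin against the standard product, in ten randomized blocks with host odours held constant. A much larger catch with a local blend would show that the survey needs rebaiting.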